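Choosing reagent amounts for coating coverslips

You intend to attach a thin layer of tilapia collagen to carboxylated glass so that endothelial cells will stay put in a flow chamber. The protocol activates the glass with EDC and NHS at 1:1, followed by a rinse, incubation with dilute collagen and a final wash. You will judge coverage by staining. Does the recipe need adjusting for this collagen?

The natural first attempt is the protocol as written, and it suits this job. Equimolar NHS becomes a drawback when acidic tilapia collagen is crosslinked into bulk gels of graded stiffness, where it gives a more limited, less even series than an NHS:EDC ratio of 0.1. Your coverslips carry only a thin attached layer, so there is no gel modulus to tune. The reagents just have to activate surface carboxyl groups for reaction with the collagen's amines. Dissolve them fresh and coat the glass using 1:1.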